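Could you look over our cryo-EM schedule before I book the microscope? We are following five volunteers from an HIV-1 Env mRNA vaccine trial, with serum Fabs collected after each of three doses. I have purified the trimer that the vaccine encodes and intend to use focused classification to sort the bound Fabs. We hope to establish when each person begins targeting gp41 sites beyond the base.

Book time for two complexes per bleed. Even with cryo-EM, the vaccine-matched trimer may miss conserved gp41 responses, making their onset look late. Choose a related, stable, native-like trimer that the volunteers never received and their sera bind. Incubate every sample separately with each protein, process them alike, and combine the epitopes for each visit. Keep the matched maps, which capture strain-specific gp120 antibodies. Report onset as first detection on either probe. This advice rests on limited negative-stain evidence, so check the preceding negative bleed with a competition assay.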